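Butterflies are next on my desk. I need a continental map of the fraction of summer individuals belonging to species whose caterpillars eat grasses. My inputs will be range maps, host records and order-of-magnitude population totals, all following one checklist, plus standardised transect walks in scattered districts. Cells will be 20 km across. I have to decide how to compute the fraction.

Mismatched names are the customary headache when joining such tables, but the shared checklist takes care of that.

What concerns me is estimating local shares from totals that contain no local information. If group membership is nearly independent of commonness, a simple tally already approximates the share, and multiplying by shaky numbers mostly adds scatter.

Dividing population by range area could let one abundant meadow species dominate wooded cells, overstating grass feeding there. In winter birds, equal weights generally do at least as well as that calculation. For butterflies this is only a lead, because grass feeders might be consistently commoner.

My baseline will be grass-feeding species divided by all species present. I'll use analysis of variance within each transect site to see whether log abundance differs by feeding group. Then I'll test baseline and weighted maps, with matching species, against counted fractions from distant, held-out sites. I'll adopt population weights only if they earn it on R² and slope.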